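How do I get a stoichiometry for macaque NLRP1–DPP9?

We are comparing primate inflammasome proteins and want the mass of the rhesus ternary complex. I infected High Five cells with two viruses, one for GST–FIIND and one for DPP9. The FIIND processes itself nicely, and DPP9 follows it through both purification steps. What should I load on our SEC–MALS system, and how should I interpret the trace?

Best answer: A FIIND that looks cut on a denaturing gel can still be one tightly folded unit in solution. The human domain releases too little UPA to fill the ternary complex's second position. It copurifies with DPP9 anyway, through a micromolar interaction that comes apart on the analytical column. Your sample could likewise give just DPP9 dimer and a little FIIND.

I would prepare a second batch with a separate UPA source. Align your protein with human NLRP1, find the equivalent of residue 1213, and place SUMO immediately before that residue in a UPA construct. Coinfect with all three viruses, and the cells will trim off SUMO. Capture on glutathione resin, cut off GST, and gel filter, avoiding oligomers.

Load each batch at 0.5–1 mg/ml and fit leading and trailing regions independently. For human proteins, bare dimer is about 200 kDa, and adding one FIIND and one UPA gives about 253 kDa. Recalculate these for your constructs.

Even the human results are mixed between labs, and species may differ, so check whether your heavier peak actually requires added UPA.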